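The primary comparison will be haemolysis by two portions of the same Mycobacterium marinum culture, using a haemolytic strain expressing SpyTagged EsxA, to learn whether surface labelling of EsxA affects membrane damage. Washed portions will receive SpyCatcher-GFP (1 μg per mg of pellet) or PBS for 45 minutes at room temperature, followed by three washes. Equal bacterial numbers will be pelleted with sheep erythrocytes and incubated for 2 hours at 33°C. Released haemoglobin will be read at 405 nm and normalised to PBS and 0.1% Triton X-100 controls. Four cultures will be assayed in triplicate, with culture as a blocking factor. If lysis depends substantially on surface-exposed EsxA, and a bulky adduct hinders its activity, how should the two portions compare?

The SpyCatcher-GFP portion should cause less haemolysis than its matched PBS portion, although some lysis will probably remain. SpyCatcher bonds covalently to SpyTag, so the adduct will survive the washes and be present on accessible EsxA when pelleting brings the bacteria against the erythrocytes.

The bacteria can secrete fresh, unlabelled EsxA during the assay. To erase the difference, they would have to replace the surface pool early in the two hours, or both portions would have to reach complete lysis. Released haemoglobin accumulates, and the PBS portion has active EsxA from first contact, so replenishment is more likely to narrow the gap than to close it.

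Percentage haemolysis will be calculated as 100 × (sample − PBS blank)/(Triton − PBS blank). Triplicates will be averaged, and the four within-culture differences reported as a mean with its confidence interval. A consistent decrease will indicate that labelling impairs membrane damage, supporting a role for surface-exposed EsxA. Residual lysis may reflect unlabelled or newly secreted protein, so it will not be read as an EsxA-independent fraction.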